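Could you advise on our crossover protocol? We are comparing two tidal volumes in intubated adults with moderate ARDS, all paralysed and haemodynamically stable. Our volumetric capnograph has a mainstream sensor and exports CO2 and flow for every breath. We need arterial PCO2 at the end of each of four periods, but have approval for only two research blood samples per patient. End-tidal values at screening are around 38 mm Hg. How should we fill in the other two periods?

End each period with a 10-second end-inspiratory hold followed by a 4-second expiration, and use that breath's final PCO2 as your estimate.

Ordinary end-tidal values run roughly 10 mm Hg low in ARDS. The gap grows with hypercapnia, so a constant correction could hide part of the rise at your smaller tidal volume. The hold removes essentially the whole average gap, probably because alveolar gas mixes and approaches venous PCO2, collapsed units reopen and slow units then have time to empty. Longer expiration alone appears to do only part of this.

1. Confirm stability, absence of breathing efforts and tolerance of a pause.
2. Record ordinary end-tidal PCO2, and draw any scheduled arterial sample.
3. Just before measuring, set 10 breaths per minute and an inspiratory-to-expiratory ratio of 1:2. Leave inspired oxygen unchanged.
4. Hold at end-inspiration for 10 seconds.
5. Release and read the end of the first exhalation. Check for a plateau and inspect the flow export, since efforts can lower the value.
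6. Restore the previous settings. Do not average immediate repeats, because one hold may influence the next.

Expect readings about 1–2 mm Hg above arterial on average, with individual errors reaching 6–7 either side of that. Do not scale them up for baseline dead space, as that would correct for a gap that has already closed.

The evidence is thin, and in ARDS limited to COVID-19, so use your blood samples to check your instrument. For both ordinary and post-hold readings, calculate the mean difference from arterial ±1.96 standard deviations, allowing for repeated measurements within patients. Assess bias and scatter separately. You will still need blood gases for tight control, severe ARDS, hypocapnia, instability or brain injury.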